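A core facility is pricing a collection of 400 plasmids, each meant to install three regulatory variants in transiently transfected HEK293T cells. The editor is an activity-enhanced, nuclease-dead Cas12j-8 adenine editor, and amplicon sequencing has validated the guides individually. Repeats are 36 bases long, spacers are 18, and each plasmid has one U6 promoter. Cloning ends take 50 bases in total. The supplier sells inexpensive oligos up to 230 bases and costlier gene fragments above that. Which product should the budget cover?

The price follows from insert length, which follows from what a transcript needs to produce editing.

Each edited read requires a functional guide. Cas12j matures guides with its RuvC site in vitro, so one might budget for tRNAs to replace that lost activity. Yet in HEK293T cells, the dead engineered editor works about as well from three plain repeat-spacer units as from single guides, and a 3′ ribozyme appears dispensable.

The insert therefore needs only these parts:

Length = guides × (repeat + spacer) + about 7 bases for initiation and termination + cloning ends.

Here, that is 3 × (36 + 18) + 7 + 50 = 219 bases. Two tRNAs would raise it to about 360 and force the expensive purchase. Budget for oligos.

Because the supporting evidence covers few spacer sets, pilot several arrays before ordering everything. Compare each with its guides alone and mixed, holding editor and total guide DNA constant. Proceed if arrays match mixtures within replicate variation, and consider longer designs only for those that fall behind.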